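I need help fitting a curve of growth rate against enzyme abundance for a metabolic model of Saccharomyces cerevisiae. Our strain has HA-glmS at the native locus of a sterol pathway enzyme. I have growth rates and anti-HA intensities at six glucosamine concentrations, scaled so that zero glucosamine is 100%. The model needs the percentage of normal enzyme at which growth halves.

Anti-HA intensities can only be compared among tagged samples, so your 100% is whatever the edited strain happens to make. The cassette may have changed that amount, and any such factor passes straight into your threshold. An apparent threshold of 20% would really be 50% if the strain started at 2.5 times normal. A good fit would give no warning.

Anchor the axis before fitting:

1. Grow the unedited parent and independent tagged isolates with and without glucosamine, in at least three biological replicates, harvesting at matched density.
2. Quantify the enzyme through native peptides by targeted mass spectrometry, normalised to total protein.
3. Calculate B, the untreated tagged level divided by the untreated parental level. It could lie on either side of one, so do not borrow it from another gene.
4. Multiply every percentage by B, carrying through the uncertainty in both.
5. Express growth relative to the parent, after checking that your glucosamine doses leave its growth and enzyme level alone.

Now fit the curve. If the rescaled points barely fall below normal abundance, obtain stronger depletion before estimating a threshold.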